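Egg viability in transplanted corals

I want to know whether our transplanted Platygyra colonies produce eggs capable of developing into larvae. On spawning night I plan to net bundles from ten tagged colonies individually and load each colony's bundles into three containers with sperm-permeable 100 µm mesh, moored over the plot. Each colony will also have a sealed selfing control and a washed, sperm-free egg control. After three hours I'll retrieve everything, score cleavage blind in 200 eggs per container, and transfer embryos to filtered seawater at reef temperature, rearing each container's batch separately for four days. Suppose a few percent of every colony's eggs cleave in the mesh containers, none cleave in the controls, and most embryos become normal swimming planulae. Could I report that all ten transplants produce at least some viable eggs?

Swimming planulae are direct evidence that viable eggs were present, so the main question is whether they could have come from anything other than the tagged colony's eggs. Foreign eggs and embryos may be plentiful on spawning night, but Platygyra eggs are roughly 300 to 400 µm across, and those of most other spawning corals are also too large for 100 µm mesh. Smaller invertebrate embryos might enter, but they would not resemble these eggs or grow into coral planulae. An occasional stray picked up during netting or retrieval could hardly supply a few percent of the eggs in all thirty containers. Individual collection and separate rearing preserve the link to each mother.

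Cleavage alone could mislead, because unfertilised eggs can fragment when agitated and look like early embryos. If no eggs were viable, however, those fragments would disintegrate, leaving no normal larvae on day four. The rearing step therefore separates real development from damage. Does it matter whose sperm fertilised the eggs? Bundles carry their parent's sperm, and a sealed vessel scored at three hours need not reflect what happens behind mesh. Every larva could therefore be selfed despite the negative controls.

That would be a real problem if the claim were that the transplants fertilise one another, receive sperm from wild colonies or stand close enough to outcross. A few percent cleavage could then mean no outcrossing at all, and larval genotypes would be needed. Here the stated question is only whether eggs can develop into larvae, and a selfed planula answers it as well as an outcrossed one. Sperm shortage or early scoring could hide viable eggs, but could not create them.

The study should go ahead as planned. With normal planulae in each colony's separately reared batches, it can be reported that all ten transplants produce at least some viable eggs, leaving the sperm source open.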